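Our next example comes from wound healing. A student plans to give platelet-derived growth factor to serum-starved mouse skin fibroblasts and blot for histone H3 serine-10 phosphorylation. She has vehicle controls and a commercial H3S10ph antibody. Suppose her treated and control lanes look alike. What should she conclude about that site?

She needs another blot before concluding anything. In starved human IMR90 fibroblasts, the phosphorylation detectably gained after 30 minutes of EGF sits beside dimethylated lysine 9, which hides it from at least one conventional antibody. Her mouse cells may behave differently, and laboratories get mixed results, so she should check directly.

Have her verify an H3K9me2S10ph antibody on unmodified, singly modified and doubly modified peptides, then probe the same replicate lysates with both antibodies, scaling each to loading and its own vehicle mean. If the dual mark alone increases, she should report a response that her first antibody missed.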